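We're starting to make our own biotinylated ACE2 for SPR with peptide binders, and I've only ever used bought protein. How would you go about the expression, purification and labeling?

I'd express human ACE2 residues 19 to 615 in Expi293 cells, with a secretion signal and a C-terminal AviTag and His8 tag, then biotinylate it with BirA. This gives a monomer with one biotin away from the binding sites.

Extend to residue 740 only if you want the native dimer. ACE2 is a carboxypeptidase, and this longer form can trim off its own C-terminal His tag in insect culture. Expi293 may differ, so blot a pilot with anti-ACE2 and anti-His. If only the His signal is weak, use the pocket-blocking mutation T371W, provided your peptides bind outside the active site. Otherwise, try N-terminal tags.

Transfect 100 to 200 mL with 1 µg DNA per mL and harvest after four or five days, expecting roughly a milligram or more. Capture on a medium-tolerant nickel resin, wash with 20 mM imidazole and elute with 300 mM. Avoid EDTA throughout, including in SPR buffer, because ACE2 needs zinc.

Exchange into low-salt Tris at pH 8, since salt inhibits BirA. Incubate about 40 µM protein with 1 µM BirA, 150 µM biotin, 2 mM ATP and 5 mM MgCl2 for one to two hours at 30 °C. Run Superdex 200 in HEPES-buffered saline to remove aggregates, BirA and free biotin, then freeze small aliquots. Confirm labeling by a streptavidin gel shift, adding streptavidin after the boiled sample has cooled. Cotransfecting ER-targeted BirA with added biotin saves work for repeated preps, though labeling may be less complete.

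For SPR, capture about 2,000 to 3,000 RU, since a 2 kDa peptide will give at most about 2% of that. Compare your first batch with bought protein using a known binder.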